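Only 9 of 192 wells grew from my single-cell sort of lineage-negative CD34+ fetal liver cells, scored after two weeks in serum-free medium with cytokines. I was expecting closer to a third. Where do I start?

Start by checking that cells actually landed in the wells, since missed deposition is a common cause and quick to test. Sort single fluorescent beads or brightly stained cells into the same plate type and count them under the microscope, including the corners. If many wells are empty, redo the drop delay and plate alignment. Use single-cell mode and a 100 µm nozzle, sort into 100 µL of medium, and spin briefly.

Look at your existing plates too. Growth confined to one side suggests alignment, while growth only in the centre suggests evaporation, which filling the outer wells with PBS helps prevent. You may also find tiny clones you missed.

If deposition is fine, suspect cell health, then the medium. Include a viability dye, keep the sort short, and use fresh cytokines. A reasonable start is SCF, FLT3L and TPO at 50 to 100 ng/mL, plus IL-3 at 10 ng/mL. Add EPO at about 3 U/mL if you want erythroid colonies. Check that your lineage cocktail includes CD19, since fetal liver contains many CD34+ B progenitors that grow poorly this way. If it includes CD33 or CD66c, try a plate sorted without them. Both are broadly expressed on second-trimester liver CD34+ cells, so you may be excluding cells that would have grown.

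On the repeat, add some 100-cell wells and plate about 300 sorted cells in complete methylcellulose. Growth only in methylcellulose implicates your medium, while failure in both points to the cells. If both grow but verified single cells don't, try MS-5 feeders.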